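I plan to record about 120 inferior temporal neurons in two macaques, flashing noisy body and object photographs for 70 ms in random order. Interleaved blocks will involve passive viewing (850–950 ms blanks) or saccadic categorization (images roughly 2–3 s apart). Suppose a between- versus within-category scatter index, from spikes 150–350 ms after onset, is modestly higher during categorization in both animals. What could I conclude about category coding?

The blank does more than separate your images, since it also sets recovery time. Leftover firing or adaptation could add within-category scatter during passive viewing. However, your window opens at least a second after the previous image ends, whereas responses to a 70 ms flash largely subside within a few hundred milliseconds. Adaptation lasts longer, but should be weak after brief, noisy and usually different images. Random ordering also prevents it from tracking the current category. It is unlikely to explain your difference, and you can check whether the preceding image predicts passive responses.

The saccade reports the choice, but also shifts the retinal image in a category-linked direction. To inflate your index, it would have to begin before roughly 270 ms, allowing for visual latency. The photograph is gone by then, leaving little to drive these neurons, though you should exclude such early saccades if your task permits them.

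You could conclude that body and object responses in this population are modestly more separable during categorization than during passive viewing, so category coding depends on behavioural context. Attention, reward expectation or decision feedback could each contribute. The result would not show that the improvement is specific to categorizing or that it drives the choices.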